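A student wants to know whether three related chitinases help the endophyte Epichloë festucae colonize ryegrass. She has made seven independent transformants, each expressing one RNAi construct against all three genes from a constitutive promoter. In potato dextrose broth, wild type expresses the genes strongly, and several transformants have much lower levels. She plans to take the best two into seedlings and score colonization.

Measure all three transcripts in colonized ryegrass before discarding any line.

**1. Why are the broth results insufficient?**

Knockdown can change with growth conditions, even under a constitutive promoter. Genes silenced in broth may match or surpass wild-type expression in plants, possibly because family members regulate one another. Support comes from a few pathogens, so her plant measurements must establish whether this endophyte behaves similarly.

**2. How should she obtain the numbers?**

She should inoculate seedlings with every candidate, wild type and an empty-vector strain, harvesting at least three biological replicates at early and established stages. Primers must lie outside the construct's fragments. For each gene, ΔCq is target Cq minus the mean Cq of stable, fungus-specific references. Subtracting wild-type ΔCq from matching plants and times gives ΔΔCq. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).

**3. Which lines can answer her question?**

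She needs several independent lines with each gene reduced in ryegrass, and their phenotypes must agree. If one chitinase escapes, normal colonization cannot show that the family is dispensable.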